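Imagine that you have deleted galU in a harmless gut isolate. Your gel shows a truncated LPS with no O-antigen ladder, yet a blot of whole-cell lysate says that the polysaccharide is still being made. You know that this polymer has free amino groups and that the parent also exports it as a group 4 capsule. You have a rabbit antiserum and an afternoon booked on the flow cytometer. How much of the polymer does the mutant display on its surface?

A cytometer reports only the antigen that is still attached after your last wash. In this mutant, nothing links the polymer to LPS, so each spin probably removes some. Stain the cells alive and you may get a weak, erratic signal from a well-encapsulated strain.

So move your booking to tomorrow, and fix first. Collect mid-log cells with a single gentle spin. Without washing, suspend them at 2 × 10^7 per milliliter in PBS with 0.5 percent formalin, and shake overnight at room temperature. Only then do you wash and add antibodies. Your readout is mean fluorescence minus the secondary-only mean.

You may object that formaldehyde attacks amino groups. It does, and that is probably why this works: it bridges chains to their neighbors and to surface proteins, while enough epitopes can remain for polyclonal binding.

That mechanism is an inference, and our knowledge rests on one polymer. Check by splitting several cultures into live and fixed halves. Keep the fixation if staining is brighter and more reproducible, with polymer-negative cells and preimmune serum still negative.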